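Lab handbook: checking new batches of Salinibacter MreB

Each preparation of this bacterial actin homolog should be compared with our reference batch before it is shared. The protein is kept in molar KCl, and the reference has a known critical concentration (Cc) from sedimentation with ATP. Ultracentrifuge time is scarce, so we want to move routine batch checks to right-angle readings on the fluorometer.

1. Test concentrated reference protein with 3 mM MgATP, both with and without 17.6% PEG 8000. This matters most, because a salt-adapted actin can sediment yet remain optically silent until crowded. ATP alone could make you discard good batches.
2. Include ADP and protein-free tubes, and look for crystals, because PEG lowers KCl solubility. Choose a PEG level that gives signal only with ATP, or none if it is unnecessary.
3. Fix final PEG and salt for all batches, since either can change Cc.
4. Incubate dilutions for three hours at 37 °C, placing several below the known Cc to define the baseline.
5. Read at 90° and 315 nm. Repeat some readings later, because unfinished assembly distorts the threshold.
6. Remove background using matched blanks, then fit I = b + m·max(0, C − Cc) against total protein C. Compare each batch's apparent Cc with the reference.
7. Verify the first batches by PEG-free sedimentation. These conditions come from one haloarchaeal actin and may not transfer to MreB.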